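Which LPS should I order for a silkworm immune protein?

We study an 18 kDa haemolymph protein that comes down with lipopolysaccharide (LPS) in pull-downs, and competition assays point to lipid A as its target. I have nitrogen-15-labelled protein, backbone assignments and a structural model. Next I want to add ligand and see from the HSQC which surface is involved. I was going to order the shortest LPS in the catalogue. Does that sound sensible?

Order smooth LPS, free of protein, nucleic acid and capsule. Although your protein recognises lipid A, the long hydrophilic O-antigen makes the ligand easier to disperse. Short, rough forms can work in pull-downs yet supply too little accessible ligand for NMR, and detergent does not guarantee a rescue.

Record a reference, then add LPS to 0.1 mg/mL in the same detergent-free buffer. Calculate I/I₀, each peak's intensity over its reference intensity, before adding more. This matters for a protein that may grab aggregates, because entire domains can fade by 0.2–0.5 mg/mL, probably through micelle binding. Such fading identifies only a binding domain, and lowering the dose may not recover shifts.

If the peaks survive, work up to about 0.8 mg/mL. Compute √(ΔδH² + (0.14ΔδN)²), flag values above twice the standard deviation, and see whether they form a patch on your model. Expect small changes that do not saturate, and do not extract a Kd.

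This advice comes from E. coli transport proteins and may not carry over, so run a small pilot.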